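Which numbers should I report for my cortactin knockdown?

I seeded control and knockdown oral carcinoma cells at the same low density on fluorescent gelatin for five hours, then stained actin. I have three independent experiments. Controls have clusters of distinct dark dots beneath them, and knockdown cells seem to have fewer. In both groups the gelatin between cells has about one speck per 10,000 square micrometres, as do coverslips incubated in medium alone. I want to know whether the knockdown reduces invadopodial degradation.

The usual approach is to count spots beneath cells, and its flaw is that it misses digestion by released protease. That matters when the gelatin between cells carries more spots than a blank, especially if the groups differ in secretion or trafficking. Distant degradation can then change much more than local degradation and needs its own count per cell-free area.

Your open gelatin, however, has the same speck density as coverslips that never held cells, in both groups. There is no detectable distant degradation to miss, so go ahead with the standard analysis.

1. Code the filenames so that whoever counts cannot tell which group an image belongs to.
2. Threshold the actin channel and fill holes to outline each cell.
3. Count the dark spots within each outline. If you automate this, choose one threshold and size limit by comparison with manual counts, make sure small spots survive, and apply those settings throughout. Your medium-only coverslips show how many false spots to expect.
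4. Check for overlap with actin puncta, which supports calling the spots invadopodia.
5. Calculate the percentage of degrading cells as 100 × cells with underlying spots ÷ all cells.
6. Calculate local activity as underlying spots ÷ degrading cells. Your dots are distinct, so counts will work. Had they merged, you would measure degraded area instead.
7. Compare both readouts between groups, using the three independent experiments as your replicates.

Report both numbers, because the knockdown could reduce how many cells degrade, how much each active cell degrades, or both. Add a sentence saying that spot density outside the cells did not exceed the blank.

You do not need live tracking or vesicle preparations for this question. Those help explain an excess of spots away from cells, and you have no such excess. If you later use another line or a longer incubation, check against the blank again.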